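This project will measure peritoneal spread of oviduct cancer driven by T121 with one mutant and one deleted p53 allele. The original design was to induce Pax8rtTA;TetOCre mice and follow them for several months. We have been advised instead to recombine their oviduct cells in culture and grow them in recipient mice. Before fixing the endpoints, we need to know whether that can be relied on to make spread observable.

**Rationale.** Yes, this approach works. Organoid grafts of this genotype can disseminate through the peritoneum in nude mice, and hosts without the transgenes have nothing to recombine.

Under the original design, thymic overgrowth would compromise breathing and kill almost the whole cohort within approximately two months, too soon to study wide dissemination. The driver recombines in thymic epithelium without doxycycline, even where oviduct checks show no leak, and this is the probable origin of the overgrowth.

**Procedure.** We will recombine oviduct organoids in culture, verify recombination, and transplant them into the ovarian fat pad of nude mice. Validating the organoids is sufficient for these recipients.

Donors carry both driver and cancer alleles, so their checks will cover organs at risk from the mutations as well as sites of promoter activity. We will monitor breathing and collect thymus from treated and never-treated carriers for comparison with Cre-negative littermates.

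**Endpoint.** Findings will describe spread in hosts without normal T cell immunity. We will adopt the graft design, with peritoneal tumor burden as the primary outcome.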